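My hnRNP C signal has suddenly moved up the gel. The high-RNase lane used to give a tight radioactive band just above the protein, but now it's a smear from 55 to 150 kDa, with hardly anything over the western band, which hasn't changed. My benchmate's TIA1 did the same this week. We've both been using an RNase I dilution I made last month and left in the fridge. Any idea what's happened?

Your RNase I dilution has most likely lost activity. Dilute enzyme keeps poorly in the fridge, through both inactivation and adsorption to the tube. With less digestion, longer RNA fragments stay attached to the protein and drag the label upward into a smear. The western doesn't change because it mostly detects the large majority of protein that never crosslinked. Seeing the same shift with TIA1 points strongly to the tube you share.

Make a fresh dilution from the stock at -20 °C just before use and keep it on ice. To confirm the cause, split one crosslinked lysate and compare old and fresh dilutions at your usual high-RNase setting, keeping everything else the same (typically 3 minutes at 37 °C with shaking). The fresh enzyme should restore the tight band just above hnRNP C. Include two or three fresh low-RNase dilutions on that gel so that you can recheck your library condition at the same time.

If the fresh dilution also gives a smear, try a new vial of enzyme and check that the thermomixer really reaches 37 °C. Then look at any shared buffer that was recently remade, particularly its SDS content, since SDS inactivates RNase I. If you change supplier, titrate again because unit definitions differ.

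Any samples still on beads can probably be rescued by digesting there with fresh RNase and washing before ligation or labeling. Digesting after labeling removes much of the labeled end, so those would need relabeling. I would repeat this week's library samples if you can, as their low-RNase digests will have been even less complete and much of the RNA may have run above your usual cut. From now on, dilute only what you both need that day and discard the rest.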